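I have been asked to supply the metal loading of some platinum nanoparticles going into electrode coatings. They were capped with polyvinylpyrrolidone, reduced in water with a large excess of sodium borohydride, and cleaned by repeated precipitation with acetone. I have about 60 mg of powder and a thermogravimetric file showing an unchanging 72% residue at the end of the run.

Where did all that borohydride go? It became borate, which acetone could have thrown down with the platinum every time. Sodium borate would outlast the polymer in the furnace, so I can only claim 72% as a maximum. The sparse evidence I know of concerns silver, so I cannot borrow a correction.

I will digest a weighed portion in hot aqua regia, measure platinum by plasma emission spectroscopy, and report platinum mass over powder mass. Measuring boron and sodium as well will tell me whether salt explains any gap.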